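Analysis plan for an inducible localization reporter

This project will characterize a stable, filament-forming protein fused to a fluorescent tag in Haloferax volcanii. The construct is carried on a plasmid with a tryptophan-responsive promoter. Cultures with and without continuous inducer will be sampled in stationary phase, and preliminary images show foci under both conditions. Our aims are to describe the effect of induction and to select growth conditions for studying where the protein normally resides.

The primary outcomes will be focus intensity and persistence. The proportion of cells with foci will be secondary, since promoter leakage after growth stops can make it equally high in both conditions.

Precultures will lack tryptophan, using a trpA-positive strain and one plasmid backbone. All images will share settings that span at least a tenfold intensity range without saturation. We will record the number, size and brightness of foci, tallying rings separately. Mean cellular pixel values minus background will be plotted on a log scale beside plasmid-free controls. Faint cells will also appear in a labelled, rescaled panel.

We anticipate multiple small foci without inducer and a solitary focus about an order of magnitude brighter with it. That estimate has narrow support, so our own measurements will replace it.

Both cultures will then be diluted into their respective fresh media and examined after 0, 6, 12 and 18 hours. Loss of dim foci by around 12 hours will indicate reversible accumulation. Surviving bright foci will be classed as suspected aggregates and will prompt lower or shorter induction. Localization work will use uninduced precultures regrown for 12 to 18 hours, with 0 to 0.25 mM tryptophan added at dilution.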